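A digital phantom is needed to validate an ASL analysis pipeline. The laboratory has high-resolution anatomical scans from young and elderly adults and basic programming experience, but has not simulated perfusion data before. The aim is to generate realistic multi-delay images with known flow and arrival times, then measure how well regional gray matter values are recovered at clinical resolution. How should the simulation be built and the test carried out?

Build the phantom at anatomical resolution, simulate the signal there, and only then downsample, so that partial volume effects arise naturally. Start with five young and five elderly scans, segmented into gray matter, white matter and CSF fractions at 1 mm.

Assign gray and white matter flows of 60 and 20 mL/100 g/min, arrival times of about 1.2 and 1.6 s, and 3 T tissue T1 values of 1.3 and 0.85 s. Add regional variation, a focal 30% flow deficit, and arrival delays of 0.3 to 0.5 s for elderly brains. Labeled water also enters CSF near the cortex and choroid plexus, so give it a slowly rising signal with a T1 of 4.3 s. Its size is uncertain, so try zero and about 10% of the gray matter signal at a 2 s delay.

Apply the Buxton pCASL model to each tissue, using 1.8 s labeling, six delays from 0.5 to 3 s, blood T1 of 1.65 s and labeling efficiency of 0.85. Sum the signals weighted by tissue fraction, and generate a matching M0. Blur, average to about 3.5 × 3.5 × 5 mm, and add Gaussian noise matched to real data. The Python package ASLDRO is a good alternative to writing this yourself.

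First confirm that noiseless, pure tissue voxels return the inputs. Then run 50 to 100 noise realizations, reporting regional bias and standard deviation for flow and arrival time, with and without partial volume correction. Try the correction with and without a CSF term, since omitting it assigns that signal to gray matter. Repeat with 1 to 2 mm misregistration, since reusing the true tissue maps flatters the pipeline. Finally, give both age groups identical perfusion to measure the false difference caused by atrophy.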